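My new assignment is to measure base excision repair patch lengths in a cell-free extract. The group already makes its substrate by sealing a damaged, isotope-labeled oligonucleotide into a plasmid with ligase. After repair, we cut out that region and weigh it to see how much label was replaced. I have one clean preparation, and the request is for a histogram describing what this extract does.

The first thing I need is a supercoiled version of that preparation. Ligation gives relaxed circles, and in Xenopus egg extract these show almost nothing beyond two nucleotides, whereas longer patches become the majority on negatively supercoiled DNA. I can't count on the extract's topoisomerases to erase the difference.

So I'll incubate half with gyrase and ATP at 37°C for about three hours, alongside a mock-treated half, then phenol-extract and precipitate both. A chloroquine gel will confirm supercoiling, which ethidium shows poorly. Both forms go into the extract uncut, with a time course to establish complete repair and a second extract concentration. Each product's share is its peak height divided by the sum for all repair products.

I also want several downstream sequences, because lower GC content can lengthen patches, and a separate upstream-labeled substrate, because downstream labels miss excision 5′ of the lesion.

Support for all this is thin, and topology seems to matter less in human extract. My own paired samples must settle it, and each histogram will state topology, sequence and extract concentration.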